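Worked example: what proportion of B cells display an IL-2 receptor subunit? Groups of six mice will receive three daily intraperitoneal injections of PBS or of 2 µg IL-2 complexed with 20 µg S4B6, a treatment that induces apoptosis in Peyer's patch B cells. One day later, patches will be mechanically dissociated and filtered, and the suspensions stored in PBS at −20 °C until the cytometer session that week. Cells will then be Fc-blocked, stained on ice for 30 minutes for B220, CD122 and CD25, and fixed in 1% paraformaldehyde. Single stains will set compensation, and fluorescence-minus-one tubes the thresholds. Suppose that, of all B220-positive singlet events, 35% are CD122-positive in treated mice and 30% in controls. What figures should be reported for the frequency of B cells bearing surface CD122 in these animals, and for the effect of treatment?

Neither a frequency nor a treatment effect should be reported from these samples. The 35% and 30% describe cells damaged by freezing, and the five-point difference cannot be interpreted.

The deciding step is storage at −20 °C in PBS. Without a cryoprotectant, ice formation and concentrated salts rupture membranes, so nearly all the lymphocytes will be dead or fragmented on thawing. Fixing after staining cannot reverse this.

Dead cells can still stain for B220 and pass a singlet gate. They also bind antibodies nonspecifically and admit them to the interior, so a CD122 signal no longer demonstrates surface receptor. That is especially serious for a dim marker such as CD122. Fc blocking does not prevent this uptake, and fluorescence-minus-one tubes cannot measure it because they omit the antibody in question.

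Freezing both groups alike does not rescue the comparison. Treatment induces apoptosis, so the groups may differ in which cells disintegrate and how sticky the remains are. This could create, hide or reverse a difference. Adding a viability dye now would leave almost nothing to analyse.

The experiment needs repeating with cells stained on the day of harvest, including a fixable viability dye. If the cytometer is unavailable, stain, fix, wash and hold the cells at 4 °C in the dark for a few days. Then report CD122-positive cells as a percentage of live B220-positive singlets for each mouse, and compare the groups.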